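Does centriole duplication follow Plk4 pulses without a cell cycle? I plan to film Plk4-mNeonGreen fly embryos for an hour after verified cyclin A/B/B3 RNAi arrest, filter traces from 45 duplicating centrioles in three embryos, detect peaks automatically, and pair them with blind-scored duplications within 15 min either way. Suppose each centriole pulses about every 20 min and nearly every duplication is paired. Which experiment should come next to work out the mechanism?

Pairing events by proximity is informative only when an unrelated event has a good chance of missing the window. Yours spans 30 minutes around each duplication, while peaks arrive about every 20. A randomly timed duplication will generally lie within 10 minutes of a peak, so nearly all would be paired even if Plk4 pulses had nothing to do with them. Even a window of 5 minutes either way would capture about half by chance.

The result therefore doesn't yet show that duplication follows the pulses, and the next step is to reanalyse the movies before starting a mechanistic experiment.

For each duplication, measure the delay from the preceding peak and express it as a fraction of that centriole's pulse interval. Coupling predicts clustering at a consistent phase, while independence predicts a roughly even spread. Compare this with a null made by repeatedly shifting each trace in time by a random amount, and by swapping traces between centrioles within an embryo. The swap tests whether timing is specific to each centriole, provided their pulses aren't synchronous. Check that the effect appears in all three embryos, and that the peaks are visible before filtering, which can make noise look rhythmic.

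If duplications cluster beyond chance, then alter the pulse timing, for example by changing Plk4 dose or turnover in arrested embryos, and ask whether duplication timing shifts with it.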